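Can a tool damage the thing it is meant to probe? Fly smell neurons can be silenced by a warmth-activated gene that blocks transmission, but strong expression also injures their axons, and the injury can pass for an effect of silence. The sensible exposure is the mildest one that does the job.

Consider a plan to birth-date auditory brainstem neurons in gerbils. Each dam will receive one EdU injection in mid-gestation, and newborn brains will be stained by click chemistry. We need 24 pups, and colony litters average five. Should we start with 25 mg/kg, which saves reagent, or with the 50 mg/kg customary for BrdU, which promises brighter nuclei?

The label stays for days in growing tissue whose tolerance is unknown, and harm from a tool mounts with dose and time. The embryos are at risk as the axons were, so five pups per dam may prove optimistic. Older flies resist injury better, but later injection cannot be counted on to protect a litter.

Start at 25 mg/kg. In rats, higher single doses can reduce the number born, probably by injuring dividing cells, while 10 to 25 mg/kg gives clear labelling and nearly normal litters. Gerbils may differ, so check staining and live births in the first litters. If births fall below colony records and the signal is strong, try 10 mg/kg before breeding more dams.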